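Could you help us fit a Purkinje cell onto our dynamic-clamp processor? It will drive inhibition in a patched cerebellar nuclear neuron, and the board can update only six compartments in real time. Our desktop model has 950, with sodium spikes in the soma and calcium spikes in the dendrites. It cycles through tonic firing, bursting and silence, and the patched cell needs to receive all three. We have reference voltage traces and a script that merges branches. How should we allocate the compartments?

Spend one of them on distance. Merging branches shortens the tree, and a short Purkinje model tends to skip tonic firing, probably because somatic activity sets off the dendrites immediately. Extra dendritic load is unlikely to help.

1. Keep the soma, and merge the tree into three successive cylinders with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ.
2. Connect them to the soma through a thin cylinder carrying the dendritic channels, initially 400 µm long and 3 µm across.
3. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C, the original dendritic area divided by the new one.
4. Put most of your effort into the connector's length. Tune it at your own axial resistivity, updating C, until all three phases appear. Immediate bursting calls for more length. Missing bursts call for trying both directions.
5. If you model potassium accumulation, divide its rate coefficient by C, then fit tonic duration.

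Support for this design is qualitative and narrow, so check the board's output against your reference traces before patching. There should be one calcium spike per burst and none during tonic firing.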